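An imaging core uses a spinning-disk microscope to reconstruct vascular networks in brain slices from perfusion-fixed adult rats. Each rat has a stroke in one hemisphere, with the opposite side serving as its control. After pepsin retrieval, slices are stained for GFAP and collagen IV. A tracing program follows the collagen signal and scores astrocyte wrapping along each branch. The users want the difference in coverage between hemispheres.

Tracing stops where collagen fades, which often happens under the heaviest GFAP, even in healthy, pepsin-treated tissue. Each hemisphere therefore reads low by

Shortfall = untraced surface fraction × (untraced coverage − traced coverage).

Subtracting hemispheres cancels this only if their shortfalls match. It follows that you should trace an independent vessel label and measure GFAP contact over that surface. Verify its continuity, and check GFAP against standard fixation: tomato lectin can skip vessels and fluorescent gelatin can reduce GFAP area, at least in mice. Supporting evidence is sparse, so compare both tracings on each side.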